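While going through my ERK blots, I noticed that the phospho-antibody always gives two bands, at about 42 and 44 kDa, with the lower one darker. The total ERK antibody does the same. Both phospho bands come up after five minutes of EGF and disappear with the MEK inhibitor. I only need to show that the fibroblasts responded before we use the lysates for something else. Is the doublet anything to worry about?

No, the doublet is exactly what you should see. The upper band is ERK1 (44 kDa) and the lower is ERK2 (42 kDa). The two proteins are very similar and share the same activation loop phosphorylation motif, so the standard phospho and total antibodies recognize both. The lower band is darker because fibroblasts, like most cells, contain more ERK2 than ERK1.

Your controls also make the case well. Both phospho bands rise within five minutes of EGF, which is the expected timing, and both disappear with the MEK inhibitor, which shows that the signal depends on the kinase directly upstream. Provided total ERK is roughly even across the lanes, you have shown that the fibroblasts responded, and you can go ahead with the lysates.

For your records, keep an unsaturated image of the untreated, EGF and EGF plus inhibitor lanes, with total ERK underneath, and label the doublet as ERK1/2. That is enough for a yes or no check. If you want a number, draw one box around both phospho bands, subtract the local background and divide by the total ERK doublet from the same sample. The total ERK bands may run slightly higher after EGF, which is just the phosphorylated protein migrating more slowly.

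If the next experiment also depends on phosphorylation, keep the lysates on ice with phosphatase inhibitors and store them at minus 80 °C in single-use aliquots, since phosphatases can remove the signal during repeated thawing.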